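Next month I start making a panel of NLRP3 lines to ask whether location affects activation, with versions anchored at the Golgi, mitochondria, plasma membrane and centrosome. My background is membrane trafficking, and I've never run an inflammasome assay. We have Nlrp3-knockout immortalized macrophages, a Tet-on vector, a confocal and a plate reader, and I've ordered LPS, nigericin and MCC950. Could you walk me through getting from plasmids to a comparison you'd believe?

I'd compare each anchor with untargeted NLRP3 at matched expression, because overexpression alone can activate it.

- Make stable, fluorescently tagged pools, including empty vector. Titrate doxycycline overnight (10–1,000 ng/mL) and confirm localization before and after stimulation.
- Establish the assay with untargeted NLRP3 first, using 100 ng/mL LPS for three hours, then 5–10 µM nigericin for one hour.
- Run nigericin dose curves on three separate days. Include uninduced, LPS-only and MCC950 controls (10 µM, 30 minutes before nigericin).
- Measure IL-1β by ELISA, death by LDH release and ASC specks by immunostaining. Adding 20 µM VX-765 to imaging wells keeps responders attached.

Centrosome and some Golgi fusions can cluster, fire without nigericin and resist MCC950, probably because clustering loosens the closed conformation it binds. For those, try 0.5–2.5 µM oridonin before induction.

I'd believe a difference that disappears when you mutate the anchor's targeting residues, since fusion itself can alter activity. If that's ambiguous, try acute FKBP/FRB recruitment with a rapalog.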